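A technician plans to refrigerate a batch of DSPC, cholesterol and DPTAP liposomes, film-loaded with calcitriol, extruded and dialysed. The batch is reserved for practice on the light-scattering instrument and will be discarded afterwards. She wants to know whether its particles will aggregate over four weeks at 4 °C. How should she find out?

Question 1. Most people would begin by following size and polydispersity. How is that done?

She should measure both on the first day and then weekly, using the same buffer, dilution and temperature, with replicate readings. She should also inspect the vial for sediment and mix it gently before sampling. A sustained rise beyond replicate scatter, or a new population of large particles, points to aggregation or fusion.

Question 2. When would those measurements give false reassurance about such a batch?

They mislead when someone takes them as permission to dose by the calcitriol originally added. These DSPC liposomes keep only about 2% of the drug, although their size and charge are acceptable. For dosing work, one would start with DOPC, which keeps about 60%, and assay each batch.

Question 3. Does her plan need to change?

It does not. The batch serves only for instrument practice, so nobody will infer a calcitriol dose from it, and aggregation is a question about the particles themselves. She should keep the DSPC batch and proceed with weekly size and polydispersity readings.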